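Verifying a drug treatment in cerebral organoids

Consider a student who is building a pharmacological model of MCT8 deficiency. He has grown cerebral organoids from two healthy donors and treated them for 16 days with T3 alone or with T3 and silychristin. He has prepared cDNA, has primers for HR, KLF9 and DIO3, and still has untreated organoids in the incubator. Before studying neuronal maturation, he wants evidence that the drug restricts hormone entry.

The usual approach is to require lower expression of T3-responsive genes, but this can reject a treatment that works. After two to three weeks, silychristin plus T3 can raise all three transcripts above T3 alone. So can the deiodinase inhibitor iopanoic acid, while exposures of a few days give little consistent change. Transporters such as LAT1 and LAT2 may sustain signalling, although the rise is unexplained.

The student should instead follow the hormone. He needs five conditions: vehicle, 20 nM T3, T3 plus 100 µM silychristin, T3 plus 30 µM iopanoic acid, and T3 medium without organoids. Inhibitors start 24 hours ahead of the chronic co-exposure. He collects medium at a constant time, 48–72 hours after its final complete replacement. Six to ten organoids in 4 mL suit LC-MS/MS, whereas individual organoids in 96-well plates suit T3 ELISA.

The deciding quantity is depletion = 1 − (T3 with organoids / T3 without organoids).

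With T3 alone it should be around 0.8, and effective silychristin roughly halves it. Each donor line needs cutoffs from its own pilot batches, and a valid run must show a clear reduction with the positive control. Size and apoptosis measurements guard against mistaking tissue loss for inhibition.

To separate mechanisms, he measures both 3,3′-T2 and 3′-T1 and calculates T2 / (T2 + T1). Transport inhibition tends to leave this near the control value, somewhat below half, whereas deiodinase inhibition drives it towards one. He also compares total metabolites with the missing T3, remembering that a quarter to a half may go unrecovered after brief exposures.

Transcript increases then serve as corroboration. So does partial preservation of the SOX2-positive nuclear fraction, which requires counting because bulk RNA may stay flat.

The evidence comes from one laboratory, with high doses and one compound per mechanism, so off-target actions are possible. Lower doses, T4, genetic MCT8 loss or a blood–brain barrier would require him to establish the directions afresh.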